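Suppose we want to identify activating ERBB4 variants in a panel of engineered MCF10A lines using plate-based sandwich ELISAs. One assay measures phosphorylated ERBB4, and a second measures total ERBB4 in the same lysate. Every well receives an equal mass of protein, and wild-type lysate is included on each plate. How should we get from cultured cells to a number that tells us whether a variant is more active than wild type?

Begin with what a well measures. Let N be the amount of receptor in the sample and f its average phosphorylation. After background subtraction, and within the linear range, the phospho signal is P = aNf and the total signal is T = bN, where a and b are assay constants.

Comparing P alone mixes amount with activation. Dividing gives P/T = (a/b)f, and dividing again by wild type removes the constants:

R = (P/T for the variant) / (P/T for wild type) = f(variant) / f(wild type).

Crucially, f depends on the culture conditions as well as on the mutation. After overnight serum starvation and 10 minutes of neuregulin, activating variants such as E452K give wild-type phosphorylation in MCF10A cells. An ELISA receives the same lysate that a blot would, and no arithmetic can separate equal inputs. A match under those conditions must therefore be called "undetermined".

It follows that we must harvest under conditions in which the lines differ. Grow them for eight days in 10% serum without EGF, with and without neuregulin-1β at 50 ng/mL. Include S303F to show that the run can reveal a gain. Use early, matched passages, because N declines in wild-type cells, but not S303F cells, over ten or more weeks with EGF.

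Now calculate both relative P and R within each medium. When R reproducibly exceeds one, it supports greater activation per receptor. When P rises and R stays near one, the equations point to N, meaning receptor abundance.

Neither quantity measures growth, so also seed 2,000 cells per well in 96-well plates in those media. Calculate G = day 8 viability / day 0 viability, and divide by wild-type G.

If S303F shows no excess, repeat the run before interpreting negatives. Otherwise, report relative P, R and relative G for each variant, marking those with no difference as "not detected in this model".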